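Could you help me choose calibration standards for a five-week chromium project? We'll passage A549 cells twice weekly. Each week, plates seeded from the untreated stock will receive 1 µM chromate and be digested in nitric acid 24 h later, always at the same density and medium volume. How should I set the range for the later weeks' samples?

Weeks of repeated dosing make me ask whether the first response will hold, because continued treatment often loses effect. Zebrafish larvae, for example, can regain phosphorylation of a kinase's target despite receiving fresh inhibitor daily. And A549 cells passaged in chromate can, for unexplained reasons, settle at about a third of their first-day chromium.

For that to matter, though, the same cells or their descendants must remain exposed. Yours come from untreated stock each time, so week five's plates are having their first day of chromate, just as week one's are.

Use one range throughout. Start from an expected intracellular concentration of about 250 µM, multiply by cell number and mean cell volume, and divide by the final digest volume. Place your usual standards on either side of that value, and use the same series every week.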